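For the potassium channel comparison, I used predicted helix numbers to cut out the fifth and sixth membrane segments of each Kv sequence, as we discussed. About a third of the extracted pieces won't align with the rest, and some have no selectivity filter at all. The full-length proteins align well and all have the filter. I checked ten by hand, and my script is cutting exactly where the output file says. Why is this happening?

The predictor's fifth and sixth helices are almost certainly not always S5 and S6. It simply numbers whatever it detects, so your script cuts correctly from the wrong labels, and selecting by helix number was an unreliable method for Kv channels. The likely errors are:

1. S4 is missed because it is highly charged, or two voltage-sensor helices are merged. Later numbers shift, so your cut starts at the pore helix or S6 and can miss the filter.
2. The re-entrant pore helix is counted as a membrane segment. It becomes number six, and your piece ends around the filter and lacks S6.
3. An extra hydrophobic stretch is counted upstream, giving you S4 and S5 with no filter.

To tell these apart, mark the predicted helices of your ten checked sequences on the full-length alignment. A total of six doesn't prove a prediction right, because the first two errors can cancel.

The fix for all three is to cut from that alignment. Add a reference with a known structure, such as Kv1.2, find the columns from the start of S5 to the end of S6, and extract them with about five extra residues on each side. Redo every sequence, including those that looked fine, and confirm that each contains the filter with a helix on either side. Most should be roughly 100 residues, although long turrets add more.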